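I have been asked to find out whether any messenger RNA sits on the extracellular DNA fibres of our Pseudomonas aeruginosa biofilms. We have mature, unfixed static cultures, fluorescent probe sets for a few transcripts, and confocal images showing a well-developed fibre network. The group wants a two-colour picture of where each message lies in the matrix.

My instinct is to leave the matrix untouched, but the DNA shields its bound RNA from probes, so I would probably get a false negative. I need to digest the fibres partly before hybridising. I'll treat parallel biofilms with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, expecting useful signal at 0.05–0.1. Too much destroys the fibres, so I'll keep the lowest dose giving clear signal on continuous strands. Negative controls get that dose too, since undigested ones would be blank regardless.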